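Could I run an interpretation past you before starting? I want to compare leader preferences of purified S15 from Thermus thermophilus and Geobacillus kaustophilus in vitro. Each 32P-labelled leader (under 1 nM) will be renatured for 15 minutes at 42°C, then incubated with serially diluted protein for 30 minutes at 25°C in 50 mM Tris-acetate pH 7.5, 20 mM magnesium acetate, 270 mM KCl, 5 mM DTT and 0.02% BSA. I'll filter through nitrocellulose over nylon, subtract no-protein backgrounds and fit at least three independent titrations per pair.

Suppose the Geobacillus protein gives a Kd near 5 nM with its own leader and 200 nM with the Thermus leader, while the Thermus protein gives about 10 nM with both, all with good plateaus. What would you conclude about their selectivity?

On its face, the Geobacillus protein prefers its own leader about 40-fold, while the Thermus protein doesn't distinguish the two. The RNA is well below the Kd values, and each leader binds at least one protein tightly with a good plateau, so neither is simply a badly folded preparation.

I do wonder about 25°C, since both organisms grow far hotter, and the absolute affinities will probably differ at those temperatures. But to create this pattern artificially, the cold would have to penalize just one pairing by roughly 2 kcal/mol. The same Geobacillus protein binds its own leader well, and the same Thermus RNA binds its own protein well, so neither is generally disabled at 25°C. You're also making an in vitro comparison with all four pairs under identical conditions.

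I'd conclude that, in your assay, Geobacillus S15 is strongly selective for its own leader, whereas Thermus S15 binds both about equally well. That suggests the two proteins have different requirements for recognizing the RNA.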